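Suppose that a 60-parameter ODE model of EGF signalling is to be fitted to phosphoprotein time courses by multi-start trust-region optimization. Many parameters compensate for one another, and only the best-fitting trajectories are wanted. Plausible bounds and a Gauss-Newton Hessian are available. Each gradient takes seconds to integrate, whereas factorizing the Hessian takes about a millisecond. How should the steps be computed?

Non-unique parameter values would trouble most readers, but only the fitted trajectories are required. More consequential is that cheap algebra tempts us to extract everything from a local description that is partly wrong. An unrestricted minimizer cannot distinguish real opportunities from artefacts of that description, and pursues both.

Here the artefacts lie in the Gauss-Newton matrix. Probably because of them, solving the full subproblem exactly often gives fewer successful starts per gradient evaluation than solving it in a plane. The apparently free improvement can thus waste expensive integrations and leave the best fit undiscovered.

Begin with the plane. Given gradient g and Hessian approximation B, let v hold each parameter's distance to the bound that −g points toward. Set D = diag(√v), ĝ = Dg and H = DBD + diag(|g|). Find the Newton direction −H⁺ĝ by SVD-based least squares, and orthonormalize it with ĝ to form Q, dropping one if they are parallel. Minimize ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ no greater than the trust radius, and step by DQq. If this crosses a bound, take whichever of the truncated, reflected and constrained gradient steps predicts the greatest decrease.

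Not every laboratory sees an advantage, so pilot this against the exact solver from matched starts. Record how many runs end within two negative log-likelihood units of the best pooled fit, and that number per gradient evaluation. Change to exact steps only if they win convincingly.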